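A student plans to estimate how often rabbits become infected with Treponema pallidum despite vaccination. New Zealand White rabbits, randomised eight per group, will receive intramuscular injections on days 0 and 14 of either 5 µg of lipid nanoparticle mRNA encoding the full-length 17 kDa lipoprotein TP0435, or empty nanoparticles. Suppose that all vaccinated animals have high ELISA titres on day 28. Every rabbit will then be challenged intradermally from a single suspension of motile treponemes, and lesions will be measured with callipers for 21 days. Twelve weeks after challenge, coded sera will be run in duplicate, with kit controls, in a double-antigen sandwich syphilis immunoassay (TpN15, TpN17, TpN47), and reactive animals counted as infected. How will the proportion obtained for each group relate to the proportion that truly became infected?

Counting reactive animals as infected assumes that only infection can produce antibodies to the kit antigens. A double-antigen sandwich gives a signal whenever an antibody bridges immobilised and labelled copies of an antigen. It works largely regardless of host species, so rabbit sera pose no difficulty, but it pools the signal from all three antigens, and antibody to any one is enough.

The decisive fact is that TP0435 is the 17 kDa lipoprotein called TpN17. The vaccine therefore raises antibodies against one of the test's own antigens, and the high day 28 titres show that every vaccinated rabbit has them. For this not to matter, those antibodies would have to fall below the cutoff of a very sensitive assay within about three months. That is unlikely after a strong primed and boosted response, particularly as the challenge supplies more antigen. Coding, duplicates and kit controls cannot expose the problem, because the kit is correctly detecting antibody that is really present.

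The opposite error, missing infections that have not yet produced antibody, should be small. Rabbits infected intradermally normally seroconvert within several weeks, so twelve weeks is ample for the controls.

The control proportion should therefore closely match true infection, probably at or near eight of eight. The vaccinated group will also read at or near eight of eight however many became infected, overstating infection by every animal that was protected. Even a perfect vaccine would appear to have failed. Infection should instead be scored by seroconversion to TpN47 or TpN15 separately, for example on a line immunoblot, supported by RPR or VDRL and by lesion PCR or darkfield microscopy. Lesion size alone cannot exclude silent infection, so a claim of complete protection would need lymph node testing. Running pre-challenge sera in the original kit would demonstrate the vaccine reactivity directly.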